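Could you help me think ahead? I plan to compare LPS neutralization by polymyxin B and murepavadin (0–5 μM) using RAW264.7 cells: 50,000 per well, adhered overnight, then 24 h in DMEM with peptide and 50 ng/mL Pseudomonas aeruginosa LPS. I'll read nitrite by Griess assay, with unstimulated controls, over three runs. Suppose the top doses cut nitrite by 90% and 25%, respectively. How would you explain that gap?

Your signal starts with LPS reaching CD14 and TLR4/MD-2, passes through iNOS induction and NO release, and ends as nitrite in the medium. The peptides should differ at the first step. Polymyxin B binds lipid A through both its positive charges and its hydrophobic portion, keeping LPS from the receptor. Murepavadin is also cationic, but its high-affinity target is LptD, the bacterial LPS transporter, which has no role in an assay of purified LPS.

Further along, you could lose nitrite because the cells making it are injured. That would require extensive toxicity to explain a 90% fall, and 5 μM polymyxin B, roughly 6–7 μg/mL, is normally well tolerated by these cells. A modest cell loss would matter more for murepavadin's 25%, so a viability reading on the remaining cells would help you interpret that smaller effect.

Finally, some NO becomes nitrate, which Griess misses. That fraction should be similar across wells, and neither peptide at these concentrations is likely to divert enough NO or consume enough reagent to create your gap.

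I would therefore read the result as polymyxin B neutralizing free P. aeruginosa LPS much more effectively, because it sequesters lipid A directly. Murepavadin's small effect would fit weaker, largely electrostatic association with LPS, and is entirely compatible with potent antibacterial activity through LptD. Use the full curves, after subtracting unstimulated nitrite, to compare potency, since 90% versus 25% at one dose is not a ratio of binding affinities.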